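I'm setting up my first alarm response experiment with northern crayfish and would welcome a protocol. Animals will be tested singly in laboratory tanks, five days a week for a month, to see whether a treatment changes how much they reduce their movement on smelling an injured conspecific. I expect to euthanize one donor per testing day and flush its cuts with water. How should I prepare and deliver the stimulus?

Aim to make one batch for the whole month. People kill donors daily because they expect freezing to destroy the cue, but northern crayfish cut-site rinse remains active after about a month at −20°C, even when subsequently diluted to one donor per 10 L.

1. Euthanize at least three donors, with both sexes represented. Cut across each claw's palm and between abdominal segments 1–2, 3–4 and 5–6.
2. Flush each of the two faces of every cut with 10 mL of water, collecting 100 mL per animal. Filter and pool the rinse.
3. Divide it into daily aliquots and put them straight into a −20°C freezer for no more than about a month.
4. On each testing day, thaw one and dilute it tenfold to a hundredfold. Add 20 mL per 10 L of tank water within 3.5 hours, and discard the remainder.
5. Before the real experiment, run a pilot with three groups: thawed rinse at your intended age and dilution, fresh rinse at that dilution, and water. Add food odour before both the baseline and test periods so that animals stay active, and compare each animal's time moving with its own baseline.

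Is frozen rinse certain to work for you? No. Labs have had mixed results, and this recipe is only known to hold for laboratory movement assays in one population. It is also possible that freezing destroys much of the cue and merely leaves enough to act. That is why step 5 matters most, and why it must use the dose you will actually give.

Let the pilot decide. If neither rinse slows the animals, revisit your dose and assay. If thawed rinse lags behind fresh, use it stronger or stay with daily preparation. If it matches fresh and outdoes water, supply the month from the freezer.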